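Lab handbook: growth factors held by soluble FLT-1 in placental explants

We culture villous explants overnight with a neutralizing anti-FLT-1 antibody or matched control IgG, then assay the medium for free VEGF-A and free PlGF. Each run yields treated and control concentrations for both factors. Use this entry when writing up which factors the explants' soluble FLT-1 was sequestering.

1. Load FLT-1-coated wells with each factor separately before adding antibody, because preventing binding does not prove release.
2. Add antibody or control IgG for about six hours, keeping the factor concentration constant so that wells remain comparable.
3. Wash, detect retained factor, and subtract background. Calculate release as 1 − (antibody signal / control signal) for each, since factors with overlapping sites can respond differently.
4. Record a flat explant result as inconclusive unless that factor was released, because it may still be bound.
5. Repeat for every new antibody, since evidence on selective release is sparse.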